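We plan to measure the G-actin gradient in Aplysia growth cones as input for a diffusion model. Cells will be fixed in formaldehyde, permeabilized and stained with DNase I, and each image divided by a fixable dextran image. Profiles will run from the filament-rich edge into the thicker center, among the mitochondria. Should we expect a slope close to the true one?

Best answer: Most people would worry about thickness, but your dextran division already addresses that.

What remains is that you are assigning a composite reading to a single contributor, which inflates it wherever the others are substantial. Brain-atlas alignment scores have this flaw: they charge the software for errors that partly belong to the person marking the reference points.

Your monomer estimate takes in DNase I bound to filament pointed ends and mitochondria. Reasoning alone won't tell you which region suffers more, but sparse Aplysia evidence shows mostly extractable staining peripherally and the greatest residue centrally. Your slope will probably be too shallow, leading the model to underestimate diffusive flux.

Measure that residue before fitting. Extract live sister cells for 3–5 minutes with 1% Triton in osmotically matched stabilizing buffer containing phalloidin and taxol, then wash, fix and stain identically. For each region, calculate f as extracted over fixed-first DNase I intensity. Run the model with both the plain ratio and the ratio multiplied by (1 − f), since that correction is unvalidated.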